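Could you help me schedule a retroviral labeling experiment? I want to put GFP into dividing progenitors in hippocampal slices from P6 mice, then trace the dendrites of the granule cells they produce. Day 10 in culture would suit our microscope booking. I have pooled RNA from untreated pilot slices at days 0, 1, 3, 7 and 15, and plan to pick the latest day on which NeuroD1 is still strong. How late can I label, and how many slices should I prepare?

Plan to label within the first day or so, and move the booking. Granule cell production falls about 90% during the first week, so day 10 would probably leave you few neurons to trace. Your rule would hide this, because whole-slice NeuroD1 can stay strong for two weeks in culture regardless.

1. Run the pilot RNA for DCX and Hes5, which follow the decline in untreated slices.
2. Subtract the reference Ct from each target Ct to get ΔCt. The percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt).
3. Look for an approximate halving by day 3, then a fall to 20–30%. These expectations have a narrow evidence base, and your medium may shift them.
4. Check the window in sister slices. Give BrdU for 48 hours from day 0 or day 7, culture for 14 more days, and count BrdU/Prox1 double-positive cells per dentate area.
5. Try a small early labeling run, then divide the number of neurons you need by the traceable neurons per slice. Do not size the experiment from transcript percentages, since even DCX understates the loss.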